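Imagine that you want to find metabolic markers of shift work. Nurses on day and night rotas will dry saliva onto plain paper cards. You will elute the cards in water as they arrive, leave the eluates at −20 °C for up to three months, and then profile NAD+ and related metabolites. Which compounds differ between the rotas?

Your freezer could create a marker. In water eluates from untreated blood cards, measured NAD+ increases about 1.5-fold to nearly threefold in two frozen months, probably through surviving enzymes. Saliva may drift too. So split a few eluates, measure one portion now, and freeze the others for three months, with and without two volumes of acetonitrile. In blood eluates, that solvent prevents the increase but cannot reverse it, and it fails to preserve NMN. Compare rotas only for compounds that your chosen storage keeps within 85–115% of the immediate reading.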